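Dear student,

Anyone silencing fly neurons with a toxin would expect its disabled version to leave the animals normal. But larvae carrying that version can be less attracted to pheromones, perhaps through indirect toxicity. Take them as normal, and you underestimate how much the silenced animals have lost.

Gene editors can be caught too. Their control clones sometimes make much less of the target protein than the original cells, for no known reason, which may make deleting it seem unimportant. Both references already resemble the thing they are compared with. Now consider your question.

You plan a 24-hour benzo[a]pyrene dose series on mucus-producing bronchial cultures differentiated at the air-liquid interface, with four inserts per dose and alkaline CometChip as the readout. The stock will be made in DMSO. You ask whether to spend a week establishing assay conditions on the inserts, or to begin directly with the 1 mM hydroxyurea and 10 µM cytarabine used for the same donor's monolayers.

Your zero dose is far from untouched, and a reference that has drifted towards the outcome makes real effects look small. Inhibitor-treated vehicle inserts are your version of those larvae and clones. If their DNA is already broken, you may place the lowest damaging dose too high. The likeness is only one of logic, and adding an untouched group would reveal your problem without curing it.

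Please spend the week. The same cells tolerate less repair trapping once differentiated, though we don't know why, and the monolayer recipe raises their background. Halve both drugs together three times, and include a set with neither. Keep them in the basal medium for the whole exposure, testing each level with vehicle and 0.57 µg/cm² apical benzo[a]pyrene, since lower doses may show nothing. Look for healthy controls near 20% tail DNA and a clear response above them. I expect you to settle near 0.25 mM hydroxyurea and 2.5 µM cytarabine.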